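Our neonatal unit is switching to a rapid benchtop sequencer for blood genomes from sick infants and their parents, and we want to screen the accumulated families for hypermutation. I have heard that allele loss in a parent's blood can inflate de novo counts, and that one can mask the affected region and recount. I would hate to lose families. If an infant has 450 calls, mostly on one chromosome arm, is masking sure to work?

No. Masking is the first thing to try for a trio you must keep, but it is unproven. Before using it, confirm inheritance through another parental tissue or population frequencies.

When most of a parent's blood cells lose the transmitted allele across a region, inherited variants look new, and changing sequencers doesn't restore that allele. Compare the parents' ratios of heterozygous to homozygous genotypes on that arm, expecting a drop in one. For your screen, exclude trios with that pattern, remove poor-quality trios, and refit the parental-age model before calling any infant hypermutated.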